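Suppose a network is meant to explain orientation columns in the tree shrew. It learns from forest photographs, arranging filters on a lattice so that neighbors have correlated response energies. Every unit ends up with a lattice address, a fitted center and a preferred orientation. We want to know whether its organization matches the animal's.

In smoothly retinotopic cortex, one neighborhood serves each visual location, so cortical domains imply visual-space domains. Energy correlation only makes lattice neighbors similar. Several distant neighborhoods can therefore serve one location with conflicting orientations, and lattice domains imply no such clustering.

Hence we must plot orientations at the fitted centers. Distribute one orientation class's M centers among B ≈ M equal bins. Even spacing gives fractions p = 1/B, so D = Σ p log(pB) measures unevenness. Chance and crowding also produce unevenness, so domains require D to be unusually high against both uniform random points and permuted orientations.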